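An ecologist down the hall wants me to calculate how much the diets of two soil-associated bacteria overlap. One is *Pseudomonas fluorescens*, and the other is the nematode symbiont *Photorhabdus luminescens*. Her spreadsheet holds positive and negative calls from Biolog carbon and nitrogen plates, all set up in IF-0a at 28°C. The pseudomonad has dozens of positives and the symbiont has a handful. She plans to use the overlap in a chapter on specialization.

A quick calculation could portray *Photorhabdus* as a specialist simply because the assay silenced it. IF-0a reportedly inhibits its growth and respiration, and tested strains cannot use inorganic nitrogen. Rescaling won't restore missed positives, so I'll request new plates for this organism.

The essential change is to substitute ammonium-free M9, made with 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂ at pH 6.8. She'll need 1× Dye Mix A, plus 0.05% Casamino Acids when testing carbon or 20 mM D-mannose when testing nitrogen. She should dilute an 85% transmittance suspension 1:100, pipette 100 µL per well and follow triplicates for 48 hours.

Only one laboratory's work supports this, so I'll also ask for both fluids side by side, each containing both supplements and matched for cells and dye. The pseudomonad's data can stay.

After rescoring against the negative controls, I'll divide the number of shared positives by the number positive for either organism, noting that this compares respiration in different media.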